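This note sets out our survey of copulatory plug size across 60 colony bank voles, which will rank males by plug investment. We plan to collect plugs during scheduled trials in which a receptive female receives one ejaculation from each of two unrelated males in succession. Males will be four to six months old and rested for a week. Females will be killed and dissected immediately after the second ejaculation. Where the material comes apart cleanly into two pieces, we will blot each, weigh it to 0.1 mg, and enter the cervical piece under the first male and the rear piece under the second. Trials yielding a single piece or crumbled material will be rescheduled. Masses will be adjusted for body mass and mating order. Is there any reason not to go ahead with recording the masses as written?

The attraction of this design is that position seems to identify the donor: the first plug lies against the cervix and the second behind it. For the masses to measure investment, though, the first plug must stay whole while another male mates.

Some worries I can set aside. Immediate dissection leaves little time for loss after the second ejaculation, a week's rest should limit depletion, and consistent blotting and weighing to 0.1 mg should be adequate.

The second male is harder to dismiss. A bank vole intromits repeatedly before ejaculating, and in rodents those intromissions can loosen, break or remove an existing plug. The cervical piece could therefore be only a remnant, reflecting the plug's adhesion and the rival's vigor as much as the amount deposited. If the first plug is removed entirely, both pieces could belong to the second male.

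Does clean separation protect me from that? It shows a plane of weakness, but establishes neither who made each piece nor whether either is complete. Rescheduling single or crumbled plugs could make matters worse, because it may select for persistent first plugs and ineffective second males.

I also doubt that adjusting for mating order would rescue the ranking. It removes an average difference between positions, whereas the loss probably varies with each pairing, and it cannot correct a wrong donor. Even a correctly assigned rear piece may reflect the second male's response to a recently mated female. Genotyping would not settle matters either, since sperm can move between pieces and cannot reveal how much material has gone.

So I would not record these masses as each male's investment. I am confident that the design cannot distinguish deposition from retention, although I cannot say how often loss or misassignment would occur. I would instead give each female one ejaculation from one male, dissect immediately, and weigh all the plug material, including fragments, keeping the body mass adjustment. My one precaution would be to repeat this for each male after the same rest, to establish that the ranking is repeatable.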